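When you double the zebrafish genome by heat shock, a few minutes' difference in timing changes how many embryos develop normally. You might expect uniform heat sensitivity before zygotic transcription, and choose an established time (about 12 or 22 minutes after fertilization) or whichever stalls the most cleavages. But tolerance peaks briefly at 18 minutes. Among tetraploids that stall and then cleave normally, more look normal at one day after a shock at 18 minutes than after shocks at other times from 12 to 26. A weaker window may occur near first metaphase, around 24 minutes.

Stall type alone won't tell you which embryos will be healthy. Both one-cell and two-cell stalls give normal embryos after shocks at 18 or 24 minutes, while the mostly one-cell stalls at 12 minutes survive poorly.

The likely reason for the peak is the stage being heated, around the end of pronuclear fusion and before first prophase. The match is approximate, since 20 minutes also precedes prophase and is poorly tolerated, and the mechanism is unknown.

Synchronize embryos by in vitro fertilization, hold them at 28 °C, and start a two-minute, 42 °C shock at 18 minutes. The benefit extends to gynogenetic diploids made with UV-irradiated sperm. Of those that look normal at one day, expect about six in ten to inflate a swim bladder, against four in ten after a shock at 12 or 24 minutes. Don't count on those larvae then reaching adulthood more often than with a 12-minute shock. The effect isn't established for other heat doses, rearing temperatures, pressure shocks or species.

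As a starting point for sorting, keep both stall types and discard embryos with no stall, irregular cleavage or acellular patches. Those with patches die within a day. Across shock times, expect roughly seven in ten tetraploids you keep to be abnormal or dead at one day. Even normal-looking tetraploids die by about five days. Check ploidy with chromosome spreads.

The advantage at 18 minutes holds among selected embryos, and a gain per egg isn't established, because fewer embryos could be reaching selection. So check your yield before committing to a screen. Fix and stain unshocked embryos every two minutes to find when fusion ends in your hands. Then split several clutches equally among shocks at 12, 16, 18, 20, 22 and 24 minutes, and count stalled embryos that develop normally, or gynogenetic diploids with swim bladders, per egg treated. If 18 minutes or a nearby time wins per egg, adopt it. If the advantage is absent or appears only among selected embryos, keep your established time.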